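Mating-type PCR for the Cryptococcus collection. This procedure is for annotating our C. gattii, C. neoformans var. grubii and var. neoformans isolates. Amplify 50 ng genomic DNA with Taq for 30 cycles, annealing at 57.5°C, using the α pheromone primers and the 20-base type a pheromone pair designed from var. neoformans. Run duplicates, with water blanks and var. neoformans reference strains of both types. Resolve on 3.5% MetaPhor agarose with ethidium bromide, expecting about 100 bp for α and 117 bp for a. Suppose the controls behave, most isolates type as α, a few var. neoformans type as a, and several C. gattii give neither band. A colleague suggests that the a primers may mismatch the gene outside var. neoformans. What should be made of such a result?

The controls show that both primer pairs work in var. neoformans, but they do not test recognition of type a in the other lineages. These diverged millions of years ago, and one or two mismatches near the 3′ end of a 20-base primer can prevent amplification. That much divergence is quite plausible in C. gattii, and the pattern fits it: type a appears only in the variety used for primer design, while blanks appear in its most distant relative.

Poor DNA or inhibition by capsular polysaccharide could also give blanks, but would be less likely to single out one species. Amplifying ITS or URA5 from the same extracts would settle that. A divergent α allele is possible too, though less likely if other C. gattii isolates give the α band.

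The colleague is therefore probably right, and the blank isolates are most likely type a strains missed by the primers. They should be recorded as undetermined and retyped with primers validated across these lineages, such as suitable STE20 or SXI1α/SXI2a sets, using known a and α controls of C. gattii and var. grubii and sequencing representative products. Until then, the absence of type a outside var. neoformans should not be reported, and an α-only result does not exclude an a/α hybrid.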